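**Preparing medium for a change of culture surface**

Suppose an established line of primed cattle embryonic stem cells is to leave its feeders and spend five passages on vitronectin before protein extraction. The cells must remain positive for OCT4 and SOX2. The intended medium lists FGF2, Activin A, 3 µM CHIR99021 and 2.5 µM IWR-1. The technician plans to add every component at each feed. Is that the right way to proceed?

OCT4 and SOX2 in these cells remain sensitive to WNT activation after the feeders are gone. With only FGF2 and Activin A, cultures on vitronectin can manage without IWR-1 for four to five passages, although laboratories differ and each should check its own line. This recipe, however, includes 3 µM CHIR99021. At that concentration, the activator causes the loss of both markers, and IWR-1 prevents it. There is therefore no reason to try withdrawal here. The technician should prepare the medium as written and include the inhibitor at every feed.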